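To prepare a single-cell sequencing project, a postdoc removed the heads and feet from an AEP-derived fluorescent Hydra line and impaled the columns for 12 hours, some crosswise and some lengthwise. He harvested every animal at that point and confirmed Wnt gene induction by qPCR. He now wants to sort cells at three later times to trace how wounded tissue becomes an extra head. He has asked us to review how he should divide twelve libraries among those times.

The allocation should wait until he has seen this line make an ectopic head. Wnt genes rise after impalement in AEP, Basel and 105 alike, but only the latter two are known to go on to ectopic oral structures. He could spend every library on healing and ordinary regeneration, then mislabel the trajectory.

He should first compare the reporter, its parental stock and Basel. Each needs head and foot removal followed directly by 12 hours of transverse impalement, with ectopic tentacles counted on day four. Impaled intact polyps provide the negative control. Support for the strain difference is narrow and covers only transverse wounds, which makes this local check worthwhile.

If Basel alone responds, he should sequence Basel and give up the fluorescent sort.

The lengthwise arm also needs its oral half amputated at 12 hours. Otherwise the recovering oral end will suppress aboral heads, even in Basel. That arm deserves its own pilot.

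He can then base pool sizes on the observed frequencies, keeping unharvested animals from each batch to confirm that heads develop.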